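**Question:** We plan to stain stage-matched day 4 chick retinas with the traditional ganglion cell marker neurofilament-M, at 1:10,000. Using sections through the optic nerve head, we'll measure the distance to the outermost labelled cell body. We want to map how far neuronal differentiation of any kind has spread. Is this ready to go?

**Best answer:** A lone marker can mislead when it covers several populations and the result is credited to one. The fly tool moody-GAL4, for example, is used for surface glia but also reaches deeper glia in young larvae.

Your stain will be mixed too, since precursors of all retinal neuron classes transiently make neurofilament-M. A ganglion cell count at this age would need Islet1-positive, Prox1-negative cells.

But you're asking where any neurons are forming. Whether the outermost cell becomes a ganglion cell or an amacrine cell, it belongs on your map and gives the same distance. Run it as written.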